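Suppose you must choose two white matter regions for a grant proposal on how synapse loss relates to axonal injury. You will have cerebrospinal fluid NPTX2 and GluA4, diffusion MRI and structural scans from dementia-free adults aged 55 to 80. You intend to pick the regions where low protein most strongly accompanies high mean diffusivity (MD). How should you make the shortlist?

**Why not rank the usual slopes?** In such adults, most weaken and lose significance once ventricular volume is included, although GluA4's medial temporal and cerebellar peduncle associations remain. Anisotropy thresholds and routine covariates miss this dependence.

**What should you calculate?** Regress ventricular volume on intracranial volume. Fit each region with and without the standardized residual, keeping participants identical, and report both protein coefficients with confidence intervals.

**Which regions qualify?** Shrinkage could reflect either artifact or real neurodegeneration, so it disproves nothing. Favor regions whose adjusted intervals exclude zero, and describe those associations as remaining after accounting for ventricular size.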